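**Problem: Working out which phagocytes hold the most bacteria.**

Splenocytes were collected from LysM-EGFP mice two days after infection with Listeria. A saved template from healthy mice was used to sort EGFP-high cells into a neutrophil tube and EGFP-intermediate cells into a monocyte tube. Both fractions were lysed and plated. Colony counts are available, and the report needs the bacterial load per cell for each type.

**Likely fault:** Both tubes may be mixtures. Neutrophils are severalfold brighter at rest, but their EGFP histogram largely overlaps that of monocytes in established splenic listeriosis. Brightness identifies a subset only under conditions checked with independent markers.

**Check:** Support for this effect is narrow, so stain healthy and infected spleens at your own dose and time point, using identical settings. Within CD11b-positive cells, gate neutrophils as Ly6G-positive, Ly6C-intermediate and monocytes as Ly6G-negative, Ly6C-high. Calculate their ratio of median EGFP per mouse, expecting it to approach one after infection. Normalize identically binned histograms to sum to one and total the binwise minima to obtain the overlap.

If healthy samples separate and the surface gates remain distinct, merging probably reflects biology. Compare each subset with its baseline, because brighter monocytes would contaminate the high tube, whereas dimmer neutrophils would contaminate the intermediate tube.

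**Remedy:** Where overlap is substantial, report the existing loads for myelomonocytic cells collectively. Repeat the sort using surface markers to obtain loads by cell type.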